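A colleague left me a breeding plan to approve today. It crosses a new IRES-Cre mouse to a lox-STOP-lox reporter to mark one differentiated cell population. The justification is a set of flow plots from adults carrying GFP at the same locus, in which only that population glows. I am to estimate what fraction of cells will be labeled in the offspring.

Every plot comes from an adult, but this Cre can leave heritable marks from the start of development. Even spotless GFP data cannot exclude that. BCMA (Tnfrsf17) is specific to adult antibody-secreting cells, yet constitutive BCMA-Cre marks the whole animal, probably because the gene flickers on at four to eight cells.

Before estimating anything, I will read embryo transcriptomes stage by stage, from oocyte through early post-implantation. Any early signal means labeling could approach 100%. That is only a warning, so the first litter, alongside Cre-negative reporter siblings, must settle it.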